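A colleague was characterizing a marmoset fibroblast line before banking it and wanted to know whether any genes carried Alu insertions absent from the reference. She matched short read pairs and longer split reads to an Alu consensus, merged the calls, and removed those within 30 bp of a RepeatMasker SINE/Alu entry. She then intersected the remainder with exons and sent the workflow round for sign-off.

The filtering needs two changes before the gene list is trusted.

First, her selection omits 7SL RNA loci, which are classed as srpRNA. Alu arose from 7SL, so their reads can pass for new Alus. She should exclude calls of every evidence type within 200 bp of a 7SLRNA entry. Few will go, but real exonic insertions are rare enough for those few to mislead.

Second, 30 bp allows only for an imprecise breakpoint. Normal pairs at the extremes of the size distribution can produce calls hundreds of bases from a reference Alu. Calls resting on pairs alone need a margin of one measured fragment length on both sides, initially an upper percentile, and at least two supporting fragments per flank. Her long split reads, where uniquely anchored, should be excused from this margin, which would needlessly erase true events.

Neither distance is known to be best for marmosets. She should inspect call density by distance from both annotations for each evidence type, adjust the margins, and confirm surviving gene hits by PCR.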